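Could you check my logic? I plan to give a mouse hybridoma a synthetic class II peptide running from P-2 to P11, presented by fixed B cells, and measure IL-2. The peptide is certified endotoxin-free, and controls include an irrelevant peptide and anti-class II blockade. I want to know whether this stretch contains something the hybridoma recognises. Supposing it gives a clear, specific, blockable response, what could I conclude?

Most people would ask about endotoxin, but your certificate deals with that. More interesting is that a fragment stands in for the whole, and fragments can lose support from their neighbours. Some antibodies bind an isolated viral envelope subunit poorly, possibly preferring the assembled form, and so get overlooked.

Likewise, dropping native P-4 and P-3 can weaken a class II peptide severalfold, which is why they normally stay. Yours may well be weakened. But that would mislead you only if you were measuring potency or interpreting silence, and it cannot manufacture a specific response.

You could conclude that P-2 to P11 is sufficient for recognition by this hybridoma. Run the peptide and controls as planned, and report exactly that.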